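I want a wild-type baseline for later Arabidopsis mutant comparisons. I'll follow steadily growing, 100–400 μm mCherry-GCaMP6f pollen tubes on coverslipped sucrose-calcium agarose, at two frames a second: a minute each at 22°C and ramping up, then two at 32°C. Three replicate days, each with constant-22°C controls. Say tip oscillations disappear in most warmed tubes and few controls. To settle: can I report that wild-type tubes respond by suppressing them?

A dead tube also stops oscillating, so I first wondered whether the heating could simply kill them. That would have to happen in most tubes within about three minutes. Although 32°C is stressful for Arabidopsis pollen and can halt growth or burst some tips, such rapid, widespread death is unlikely unless the stage overshoots badly. Your recordings should also make it recognizable, since rupture spills cytoplasm and mCherry, and a leaky tube in calcium medium typically floods with green signal. An intact tube with continued streaming and a quiet tip looks quite different.

The other thing your constant-temperature controls won't reproduce is focus drift during the ramp. A shift of several micrometres is possible and could weaken the tip signal. However, the ratio compensates for modest defocus, and a shift big enough to erase oscillations would visibly blur or remove the tip in red. You can check that in the same movies. Two frames a second for two minutes is adequate for oscillations with periods of seconds to tens of seconds.

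So yes, you can report that rapid warming to 32°C suppresses tip calcium oscillations in most wild-type tubes under these conditions, and use that as your mutant baseline. Score intact, in-focus tips and list bursts separately. Report elongation alongside calcium, because growth and oscillations are coupled and this experiment won't establish which is affected first.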